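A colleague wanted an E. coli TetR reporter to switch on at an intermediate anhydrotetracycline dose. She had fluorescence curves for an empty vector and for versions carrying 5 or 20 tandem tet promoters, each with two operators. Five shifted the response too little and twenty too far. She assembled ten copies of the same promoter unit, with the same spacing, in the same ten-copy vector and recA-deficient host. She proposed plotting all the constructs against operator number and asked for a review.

Curves like these arise because the extra operators draw TetR away from the reporter, so less inducer is needed to relieve repression. The shift depends on the number of sites and on how well each holds the repressor.

Operator number becomes a poor guide when a series mixes architectures. Bare operators separated by spacers sequester TetR more effectively than those within intact promoters, even when no gene follows. Here, every array uses the same promoter unit and spacing. Only the count changes, so her single plot is appropriate, and she can proceed as planned.

1. Calculate sites per cell as repeats × operators per repeat × plasmid copy number. Her three arrays supply about 100, 200 and 400 sites.
2. Titrate them together over her existing inducer range, including an uninduced sample. Keep the empty vector as the zero point, because the backbone itself can affect growth and fluorescence.
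3. Fit each curve to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Leave K unreported if a curve is nearly flat.
4. Plot K, leak and fold induction, which is (αk + k)/αk, against sites per cell. With more sites, K and fold induction should fall while leak rises. The new construct should lie between its neighbors, though not necessarily halfway.
5. Choose the shortest array that reaches the desired midpoint with acceptable leak.
6. Passage that strain and confirm the array length by restriction digest, since repeats can be lost. Examine single-cell fluorescence as well, because sequestering a repressor tends to increase variation.

The ten-repeat construct is a sensible next candidate, and her analysis needs no correction.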